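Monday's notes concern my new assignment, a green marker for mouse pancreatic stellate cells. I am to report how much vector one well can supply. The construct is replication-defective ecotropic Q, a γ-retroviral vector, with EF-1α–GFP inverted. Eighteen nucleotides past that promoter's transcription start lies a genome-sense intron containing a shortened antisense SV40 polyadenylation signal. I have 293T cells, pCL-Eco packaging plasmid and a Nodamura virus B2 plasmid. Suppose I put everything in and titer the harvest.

That quick figure would understate what a well can supply. The intron, built to cut the opposing transcript short, and B2, an RNA interference suppressor, each improve yield separately. But in 293T-made ecotropic Q with this cassette, adding B2 on top of the intron lowers titer. The intron by itself also beats B2 by itself, so my choice is easy.

I should get around a million transducing units per mL without B2. I will transfect each 9.5 cm² well by calcium phosphate with only 2 μg transfer plasmid and 2 μg pCL-Eco.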